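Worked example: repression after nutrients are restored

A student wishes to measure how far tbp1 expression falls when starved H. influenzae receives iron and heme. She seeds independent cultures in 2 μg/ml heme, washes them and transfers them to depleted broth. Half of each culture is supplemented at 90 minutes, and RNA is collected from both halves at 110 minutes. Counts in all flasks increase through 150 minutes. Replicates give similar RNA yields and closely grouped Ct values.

Data of this kind arise because cells carry heme reserves from the seed into the depleted broth. They continue growing while inducing their uptake genes, and they repress those genes once supplies return.

Difficulty occurs when a sensitive strain starts from too lean a seed, such as 0.1 μg/ml heme. Its RNA may then be unfit for Q-PCR at peak counts, with only a mild subsequent decline as a warning. In that event, the seed must be corrected before the earlier harvests are believed.

Here the seed contained 2 μg/ml, and it was evidently sufficient. Even the unsupplemented cultures grew well beyond the harvest, and their transcripts were reproducible. The ordinary analysis therefore applies.

For each sample, the student subtracts the gyrA Ct from the tbp1 Ct to obtain ΔCt. She subtracts the supplemented value from the depleted value to obtain ΔΔCt, and calculates 2^(−ΔΔCt). This gives the factor by which restoration lowered expression, which she reports with its variation among cultures. No further adjustment of the seed is needed.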